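A hasty reader, seeing that two halves of an attention test agree, concludes that it measures a lasting trait. Yet scores for attending on instruction to wholes or details repeat poorly a week later, probably because both halves share a temporary state. Quality checks made under one condition cannot vouch for agreement across conditions.

**Worked case**

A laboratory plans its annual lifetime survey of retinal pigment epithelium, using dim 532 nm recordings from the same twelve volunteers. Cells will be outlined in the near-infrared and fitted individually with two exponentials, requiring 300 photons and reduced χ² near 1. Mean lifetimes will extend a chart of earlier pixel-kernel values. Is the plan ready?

The series crosses from one method to another, while its checks all operate within a method. Like agreement between test halves, good χ² can hold on both sides of a discrepancy. Here, though, the discrepancy is systematic, so another session would not uncover it.

Pooling photons by cell can yield longer retinal lifetimes than kernel fitting, possibly because sparse histograms underrepresent the slow tail. The chart would show a step resembling aging.

The plan needs amending. The effect is not found uniformly across laboratories and can vary with counts and estimator, so analyse the same recordings both ways and report paired differences. Refit the earlier years so that the chart uses one method. Follow individual cells through phasor coordinates, reserving fit components, which repeat poorly per cell, for image averages.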